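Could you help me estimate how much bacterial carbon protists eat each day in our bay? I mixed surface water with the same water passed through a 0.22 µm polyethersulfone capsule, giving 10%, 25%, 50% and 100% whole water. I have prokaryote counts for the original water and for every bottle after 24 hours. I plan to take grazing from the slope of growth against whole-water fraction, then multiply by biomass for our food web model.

Your diluent was never counted, and such filtrate commonly retains about a tenth of coastal prokaryotes, mostly small cells with a different taxonomic mix. Estimate starting abundance as N₀ = N × [D + (1 − D) × f], where N is the original count, D is the whole-water fraction and passage f is about 0.12. Your 10% bottles started near 21%, so nominal values would inflate grazing and carbon flux. Regress ln(final count/N₀) per day on D, repeat with f = 0.09 and 0.15, and carry that range into your model. Next time, count the filtrate and starting mixtures.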